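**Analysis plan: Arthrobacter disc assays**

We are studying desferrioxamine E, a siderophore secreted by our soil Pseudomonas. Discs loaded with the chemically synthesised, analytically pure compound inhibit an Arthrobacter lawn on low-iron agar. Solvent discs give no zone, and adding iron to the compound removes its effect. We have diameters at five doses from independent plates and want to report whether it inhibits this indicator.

Attribution becomes uncertain when inhibition comes from cells or crude extracts, because deleting a siderophore gene or supplying iron can also switch off a separate antimicrobial. Our discs contain one synthetic compound, so no other bacterial product can account for the zones.

We will proceed with the standard analysis, plotting mean diameter and its confidence interval against dose, with plates as replicates. We will report that desferrioxamine E inhibits Arthrobacter at the effective doses, and that loss of activity after iron loading supports iron sequestration.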